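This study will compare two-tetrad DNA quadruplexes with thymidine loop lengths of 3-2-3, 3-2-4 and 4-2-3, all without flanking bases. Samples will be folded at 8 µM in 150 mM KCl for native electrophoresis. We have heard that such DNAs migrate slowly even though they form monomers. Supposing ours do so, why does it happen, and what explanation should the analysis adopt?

We expect all three DNAs to migrate slightly behind unfolded strands, at roughly 15 to 20 bp on a duplex ladder, in ice-cooled 20% gels with 25 mM KCl. Multimers occupy that region too, although these DNAs are predominantly monomeric in dilute solution.

The likely reason is an anticlockwise chair fold, but the causal link is unproven. That fold is confirmed for 3-2-3 and only probable for the other two. The strands might instead associate while travelling through the gel.

Solution state will therefore be assigned independently of mobility. Several imino peaks above 12.0 ppm and immediate, complete signal loss in D2O will identify monomers. Peaks mainly below 11.7 ppm, with several surviving overnight, will identify multimers. Because multimers do form at 400 µM, we will also test the dilute samples for melting hysteresis at 295 nm and 0.2°C per minute.

To look for association, we will load equal amounts of DNA equilibrated at 1, 8 and 80 µM. A band that rises or gains share will suggest it, although an unchanged band cannot prove that monomers stay intact throughout the run. We will report mobility and solution strand number separately, and present topology as the likely explanation.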